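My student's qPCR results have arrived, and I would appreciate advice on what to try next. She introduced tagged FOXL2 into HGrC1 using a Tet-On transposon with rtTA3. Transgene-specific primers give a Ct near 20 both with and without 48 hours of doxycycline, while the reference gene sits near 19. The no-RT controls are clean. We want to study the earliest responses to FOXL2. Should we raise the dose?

A higher dose is unlikely to help, because your numbers suggest that FOXL2 is already strongly expressed. Transgene Ct minus reference Ct is 1 in each condition, giving an induction of 2^(1 − 1), or onefold. Failed delivery or activation would leave the transcript scarce, yet yours is close to the reference.

The likely cause lies in the line's history. HGrC1 retains tTA from the Tet-Off system used to immortalize it. This protein occupies your promoter in untreated cells, and rtTA3 replaces it after dosing.

Your Ct values alone cannot prove that exchange, so have her put a Tet-responsive luciferase reporter without rtTA into parental cells. High activity that doxycycline suppresses would support it. Any PCR for tTA should also use parental cells, since the closely related rtTA3 could amplify too.

If tTA is active, the earliest responses passed long before she harvested. Capture them by transiently transfecting FOXL2 alongside a fluorescent-protein control, or rebuild the construct under an unrelated switch such as cumate.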